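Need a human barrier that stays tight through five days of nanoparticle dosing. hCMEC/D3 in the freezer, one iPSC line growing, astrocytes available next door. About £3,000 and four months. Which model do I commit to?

Commit to iPSC-derived brain endothelial-like cells on inserts, with the astrocytes underneath. hCMEC/D3 typically gives only 30 to 100 Ω·cm², too leaky for your purpose.

- Spend six weeks establishing a published protocol, such as Neal 2019: four days in E6, then two in endothelial serum-free medium with B-27, 20 ng/mL bFGF and 10 µM retinoic acid.
- Seed about 1 million cells/cm² on collagen IV and fibronectin. Include 10 µM Y-27632 even with fresh cells, since it improves attachment and can help the barrier last. Withdraw it with the bFGF and retinoic acid at 24 hours. Grow the astrocytes on the well bottom, after confirming they are human.
- Use the next month for mock dosing, requiring over 1,000 Ω·cm² throughout five days. Medium changes can lower TEER, so dose in small additions.
- Keep the remainder for three independent differentiations, with vehicle controls and a final Lucifer yellow test.

Allow roughly £1,200 for media, £1,100 for inserts and coating, and £700 for assays. Before ordering in bulk, check that your particles cross coated, cell-free inserts, and try 1 µm pores if 0.4 µm traps them.

These cells have partly epithelial character, so confirm any targeted receptor and repeat key uptake results in hCMEC/D3, which also suits inflammation studies better. If your line hasn't reached 1,000 Ω·cm² by week six, borrow a proven one such as IMR90-4.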